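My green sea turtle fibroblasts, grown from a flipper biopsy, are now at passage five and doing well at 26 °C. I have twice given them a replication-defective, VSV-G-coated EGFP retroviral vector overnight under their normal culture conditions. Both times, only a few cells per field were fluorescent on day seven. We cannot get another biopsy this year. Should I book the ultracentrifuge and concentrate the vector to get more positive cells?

Change the infection temperature first. This mammalian vector delivers poorly at 26 °C, whereas sea turtle fibroblasts can tolerate a night at 37 °C, which may bring delivery to roughly a third of the cells.

At biosafety level 2, take six-well cultures at about 40% confluence and add 2 mL per well of 1:1 filtered supernatant and complete medium, containing 4–8 µg/mL polybrene. Incubate at 37 °C in humidified 5% CO₂ for 16 hours, or anywhere from 12 to 20. Replace with 2 mL of fresh medium and resume culture at 26 °C. Count green cells on day three and again on days five to seven.

The evidence across turtle species is limited and your cells are precious, so begin with replicate wells at 26, 30 and 37 °C, matching vector batch, dose and duration. Include vector-free wells with and without polybrene at each temperature. Keep whichever condition gives the most healthy, dividing green cells, and compare their karyotype and morphology with the original culture. If heat causes damage, warm for less time or use 30 °C.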